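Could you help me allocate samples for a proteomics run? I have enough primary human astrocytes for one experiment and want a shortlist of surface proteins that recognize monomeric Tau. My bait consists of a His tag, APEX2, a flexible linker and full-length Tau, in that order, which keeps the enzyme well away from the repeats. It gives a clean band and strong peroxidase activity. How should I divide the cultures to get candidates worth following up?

Your enzyme sits on Tau's N-terminus, where it can eliminate cell binding despite its distance from the repeats. It seems to hide a membrane-binding region, although that explanation is unproven and the evidence covers few conditions. Neither the linker nor good activity establishes that your bait binds, and unbound bait would yield a list of background proteins.

1. Keep the astrocytes in reserve while you purify a C-terminal fusion and free APEX2.
2. Compare all three proteins on neuroblastoma cells at equal molarities below, at and above 200 nM. Use serum-free medium for 30 minutes at 4 °C, followed by cold washes.
3. Immunoblot inputs and retained protein. Advance the fusion whose signal, minus free enzyme, rises with concentration. It will probably be the C-terminal one. If both fail, check untagged Tau.
4. Divide the astrocytes equally between replicates of validated bait and free enzyme, label with biotin-phenol and peroxide, and rank proteins by enrichment.
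5. Verify candidates through co-immunoprecipitation with enzyme-free Tau, ectodomain binding, and uptake after knockdown.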